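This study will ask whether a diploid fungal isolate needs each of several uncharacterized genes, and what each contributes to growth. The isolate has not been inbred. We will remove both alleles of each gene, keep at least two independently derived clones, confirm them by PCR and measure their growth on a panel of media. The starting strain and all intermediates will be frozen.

The obvious analysis would score a gene as nonessential whenever its clones grow, and attribute any shared defect to it. We will not rely on that, because editing, or selection for surviving the deletion, can give every clone chromosome-scale loss of heterozygosity (LOH) that PCR overlooks.

No gene will be classified until its nulls have been compared, by whole-genome sequencing, with their immediate parent, single-allele deletions and unrelated edits produced identically. Attempts and yields will be logged.

We will map the alternate-read fraction at all parental heterozygous sites and call LOH where consecutive values move from about 0.5 to 0 or 1, checking target flanks for sub-kilobase tracts. Copy number will be 2 × depth per 500-base window / median nuclear depth. Boundaries and haplotypes will be compared among clones. Similar LOH frequencies in controls will indicate a procedural cause, while null-specific LOH will be treated as suggestive of selection.

Genes whose nulls preserve heterozygosity without other suspect changes will be scored as dispensable on these media. Those whose nulls all show extensive LOH will be scored as unresolved, pending conditional shutoff in a verified heterozygous background for essentiality and clone-matched add-backs for function.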